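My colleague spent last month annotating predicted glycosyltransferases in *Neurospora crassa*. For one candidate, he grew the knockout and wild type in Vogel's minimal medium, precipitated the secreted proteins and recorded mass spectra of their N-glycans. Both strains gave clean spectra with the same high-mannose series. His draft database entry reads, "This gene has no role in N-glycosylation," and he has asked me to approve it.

The entry is premature, because nothing shows that wild type uses this enzyme in Vogel's medium. Even normal *Aspergillus fumigatus* lacks detectable Och1 products in minimal medium, although it makes them in Sabouraud. That broth may not work for *Neurospora*, so he should compare both strains across several media, each from one batch with a cell-free blank. He should also include a constitutively expressed complement. Additional glycans in that strain alone would suggest a functional but uninduced enzyme. If everything still matches, he must check expression and consider redundant enzymes before dismissing the gene.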